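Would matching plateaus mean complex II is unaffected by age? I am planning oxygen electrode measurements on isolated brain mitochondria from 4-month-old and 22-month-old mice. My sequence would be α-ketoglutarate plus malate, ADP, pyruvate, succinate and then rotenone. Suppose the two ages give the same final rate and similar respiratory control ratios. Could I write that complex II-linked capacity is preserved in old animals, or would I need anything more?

No, that result would not support the claim. With mouse brain mitochondria, opening on α-ketoglutarate and malate gives a succinate rate at least 40% or so below the one you get after glutamate and malate. It is natural to assume that rotenone wipes the slate clean, but the shortfall persists in its presence. Worse for your purpose, groups that differ by about one part in five can come out level.

The change that matters most is the first addition. The steps after it are one reasonable way to finish the run.

1. Put equal amounts of mitochondrial protein into EGTA-free respiration medium.

2. Add 10 mM glutamate and 2 mM malate. Leave α-ketoglutarate out entirely.

3. Add 2 mM ADP and 10 mM pyruvate, and record the steady complex I-linked rate.

4. Add 10 mM succinate, followed by 1.5 µM rotenone.

5. Wait for the trace to settle, and record that plateau as your complex II-linked rate.

6. Express it per milligram of protein and compare the ages, with one value per mouse and a confidence interval on the difference.

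Report your respiratory control ratios too, but do not treat their agreement as reassurance. If the phosphorylating and non-phosphorylating rates shrink in proportion, the ratio stays put while respiration falls.

Should you end up with traces from your original sequence, describe them as succinate respiration in the presence of α-ketoglutarate, malate and pyruvate. Resist dividing them by 0.6 to correct them. Two equal numbers remain equal after that division, so you would still have to repeat the comparison with glutamate. If you also want to know how ageing affects α-ketoglutarate oxidation, measure it in a run of its own.

Switch the starting substrate now, and claim preserved capacity only if the glutamate runs agree closely enough to exclude a decline you would care about.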